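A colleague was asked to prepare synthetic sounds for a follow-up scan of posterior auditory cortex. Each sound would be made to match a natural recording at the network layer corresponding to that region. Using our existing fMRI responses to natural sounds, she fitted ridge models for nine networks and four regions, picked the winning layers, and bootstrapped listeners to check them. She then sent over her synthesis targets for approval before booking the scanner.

The synthesis should wait, because every stimulus will inherit the layer assignment. Her bootstrap addresses whether other listeners would yield the same regression winner. It cannot show whether the winner depends on regression's freedom to discard features. Matching a whole layer would preserve those features too.

She should reassign layers using representational similarity analysis. For each layer and each listener's region, compute one minus the Pearson correlation for all sound pairs. Choose the layer whose dissimilarities best rank-correlate with the region's, and evaluate it on withheld sounds. For networks that outpredict a filterbank, convert both sets of winners to (index − 1)/(layer count − 1) and average over listeners.

The deciding check is to correlate these depths between metrics across network-region pairs, and compare that with each metric's agreement between independent listener halves. Strong replication alongside weak cross-metric agreement means that recruiting more people is unlikely to identify a single target.

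Where the metrics coincide, she can proceed. Elsewhere, she should synthesize from both candidates, labeled by metric, or build the follow-up around a shallow-versus-deep ordering that both support.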